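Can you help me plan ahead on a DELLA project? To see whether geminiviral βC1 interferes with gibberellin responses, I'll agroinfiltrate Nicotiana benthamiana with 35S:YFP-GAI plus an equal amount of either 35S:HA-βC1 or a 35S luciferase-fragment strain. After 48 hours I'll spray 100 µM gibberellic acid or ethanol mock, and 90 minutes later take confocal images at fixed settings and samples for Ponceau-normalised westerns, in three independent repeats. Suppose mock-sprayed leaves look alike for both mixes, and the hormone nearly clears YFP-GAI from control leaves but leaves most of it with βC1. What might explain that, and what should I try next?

The YFP-GAI signal begins with T-DNA delivery, transcription and translation. Since βC1 can suppress silencing, it might raise reporter production and so mimic stabilisation. However, the bacterial load is matched and the mock leaves look alike after 48 hours. To conceal near-complete degradation, synthesis would have to replace most of the pool within 90 minutes, yet produce no extra accumulation without hormone. That is unlikely.

Once made, YFP-GAI enters the nucleus. Gibberellin binds GID1, which captures GAI and presents it to the SCF ubiquitin ligase containing SLY1, and the proteasome then destroys it. Clearance in control leaves shows that the spray and this whole route work. A saturating dose of 100 µM also makes reduced hormone synthesis a poor explanation for persistence with βC1.

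At measurement, fluorescence could survive as cleaved YFP, or protein could move into an insoluble fraction and be left behind during extraction. Either would have to involve most of the pool to change the reading. Agreement between nuclear fluorescence and a full-length band in denaturing extracts would dispose of both, and Ponceau is adequate for a difference this large.

The likeliest explanation is therefore that βC1 impairs gibberellin-triggered DELLA degradation. It could obstruct recognition by GID1, disrupt the SCF ligase, or inhibit the proteasome more generally. The shared SCF machinery is an attractive candidate, although these data do not locate the block.

The next experiment should be a gibberellin time course with cycloheximide, including an MG132 arm, together with YFP-GAI immunoprecipitation probed for ubiquitin and tagged GID1. Lost GID1 binding would indicate a perception defect, preserved binding with less ubiquitination would implicate the ligase, and accumulating ubiquitinated GAI would point downstream. Testing jasmonate-triggered JAZ degradation would then show whether other SCF pathways are affected, in which case βC1 binding to SKP1 or CUL1 is worth examining.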